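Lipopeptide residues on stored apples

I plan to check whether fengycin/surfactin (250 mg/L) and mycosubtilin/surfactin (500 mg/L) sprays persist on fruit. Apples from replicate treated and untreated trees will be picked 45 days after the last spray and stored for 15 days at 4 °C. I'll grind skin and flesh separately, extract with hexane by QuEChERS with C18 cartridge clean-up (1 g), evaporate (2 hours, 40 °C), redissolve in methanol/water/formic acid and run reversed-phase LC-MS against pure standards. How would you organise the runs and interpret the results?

Start with how much could be there. If a 150 g apple retains roughly 0.5 mL of spray, it receives about 125 to 250 µg of lipopeptide, or around 1 to 2 mg/kg. Even after 99% loss, roughly 10 to 20 µg/kg would remain, concentrated in the skin. That is plausibly within reach of LC-MS, provided the extraction recovers it.

The difficulty is the hexane. These molecules weigh about 1,000 to 1,500 Da, and their single fatty chain is attached to a large, polar peptide ring. Fengycin carries several charged groups, and mycosubtilin is rich in asparagine and other hydrogen-bonding residues. Both are essentially insoluble in hexane, and even surfactin is likely to extract poorly. They will stay in the wet pulp or at the interface while the hexane collects cuticular wax. Recovery of 1% would make an intact deposit look like 99% disappearance, and pure standards injected directly would look perfect throughout.

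The C18 step could cause a second loss. A gram of sorbent can hold milligrams, against your micrograms, so it may retain nearly everything unless you elute with a strong solvent. Check both the flow-through and the eluate.

As written, I expect non-detects or erratic traces whether or not residues persist, so change the extraction before using the stored fruit. Try acetonitrile QuEChERS or methanol extraction, diluting with water before C18 loading and eluting with methanol. Spike untreated skin and flesh before extraction at low and high levels, and compare with spikes added afterwards to separate recovery from ion suppression. Aim for roughly 70 to 120% recovery for each family. Then run blanks, matrix-matched standards, untreated fruit and randomized treated samples, with recovery checks interspersed and freshly sprayed apples as a positive control. Include harvest-day fruit if you want to isolate storage losses. Sum the homologues for each family, and report negatives as below the validated limit for that tissue.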